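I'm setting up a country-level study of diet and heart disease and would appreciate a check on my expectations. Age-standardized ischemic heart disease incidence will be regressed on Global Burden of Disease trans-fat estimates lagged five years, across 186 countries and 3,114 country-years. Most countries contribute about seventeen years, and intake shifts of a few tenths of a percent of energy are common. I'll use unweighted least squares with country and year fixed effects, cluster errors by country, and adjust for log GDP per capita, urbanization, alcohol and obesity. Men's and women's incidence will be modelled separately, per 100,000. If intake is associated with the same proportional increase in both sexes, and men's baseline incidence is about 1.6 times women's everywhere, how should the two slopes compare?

The signal begins as a proportional change in incidence but is recorded in cases per 100,000. If one percentage point of energy from trans fat is associated with a fractional increase k, the absolute increase is about k times the baseline. For illustration, a 10% increase on baselines of 200 in women and 320 in men gives 20 and 32 extra cases per 100,000. Shifts of a few tenths of a point shrink both changes equally.

The rates next pass through the fixed effects and covariates. Country effects remove average levels, which might seem to discard the male excess. However, they only subtract a constant, so men's deviations around their country mean remain 1.6 times as large. Year effects and adjustment are also linear operations. With the same observations and predictors, multiplying the outcome by 1.6 multiplies the slope by 1.6. Clustering changes only the standard errors.

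The remaining variation is then pooled, and here one country with unusual trends could carry undue weight. Each supplies only about 0.5% of the observations, and intake shifts are common, so it would need an exceptional swing in intake or incidence to dominate. That is unlikely and easily checked by omitting countries in turn. Even an influential country would move both slopes in proportion, because the same sex ratio holds there too.

The men's slope should therefore be about 1.6 times the women's, with the same sign, in cases per 100,000 per percentage point of energy. That difference reflects men's higher baseline and is no evidence of greater relative susceptibility to trans fat. Modelling log incidence should give approximately equal slopes in the two sexes.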